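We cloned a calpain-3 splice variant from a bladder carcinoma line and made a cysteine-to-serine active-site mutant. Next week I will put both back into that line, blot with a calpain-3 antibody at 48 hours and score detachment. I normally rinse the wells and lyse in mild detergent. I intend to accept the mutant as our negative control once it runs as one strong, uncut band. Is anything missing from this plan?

Change the acceptance rule, because it could make you discard a good control. Replacing the cysteine prevents catalysis but leaves the sites that other proteases recognize. An uncut mutant is a fair expectation for muscle calpain-3. With hMp84 in melanoma cells, however, expect comparable full-length bands and similar fragments from both constructs, even though detachment is essentially confined to the wild type. The evidence for that is narrow, and your variant could behave either way.

Accept the mutant on sequencing and loss of substrate cleavage. Then use the blot to learn how the protein is processed.

Transfect vector, wild type and mutant side by side, adding a 24-hour harvest. Before rinsing, spin down the floating cells and keep them as their own sample. Put duplicate wells straight into denaturing buffer, since mild detergent can allow cutting after lysis.

Express the fragments as a share of fragment plus full-length signal. If that share vanishes in the mutant, cleavage needs the construct's activity. If it stays level, other enzymes are probably responsible, and if it merely shrinks, both probably contribute.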